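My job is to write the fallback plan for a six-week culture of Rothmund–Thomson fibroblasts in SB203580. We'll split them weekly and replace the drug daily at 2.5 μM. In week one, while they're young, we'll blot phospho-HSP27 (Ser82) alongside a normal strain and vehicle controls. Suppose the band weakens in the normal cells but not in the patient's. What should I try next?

Before changing the treatment, I should remember that I'd be inferring one enzyme's activity from the product of another further along. If that product has more than one source, an unchanged amount could mean either that the block failed or that something bypasses it. More inhibitor addresses only the first.

Here the product is phosphorylated Ser82, which kinases besides p38's substrate MK2 can make. Rothmund–Thomson fibroblasts can show exactly this pattern with p38 successfully blocked, though the evidence is slim and the explanation unknown. A dose escalation could bring off-target effects into six weeks of growth data for no gain.

My fallback will be to hold at 2.5 μM and rerun the paired lysates for total MK2, resolving 45–50 kDa carefully. If vehicle gives no doublet, I can't judge, and I'll try locating the shifted form with 30 μM anisomycin for 45 minutes. If the upper, activated band persists under drug, I'll check the stock and feeding records. If it has gone and the lower band remains, p38 is inhibited and we continue at the same dose.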